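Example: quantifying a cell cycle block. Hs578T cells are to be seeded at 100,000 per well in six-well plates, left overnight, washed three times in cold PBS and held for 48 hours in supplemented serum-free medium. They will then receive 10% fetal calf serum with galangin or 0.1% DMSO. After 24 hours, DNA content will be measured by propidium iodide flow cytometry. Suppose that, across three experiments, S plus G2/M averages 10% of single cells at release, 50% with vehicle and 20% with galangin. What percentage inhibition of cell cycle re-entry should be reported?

Propidium iodide reports DNA per cell, so I am counting cells with more than a G1 content, whether or not they entered the cycle after release. If galangin had no effect, I would see about 50%. If it blocked re-entry completely, I would expect roughly the starting 10%. The available response is therefore 40 percentage points.

Could starvation have killed enough cells to distort this? Both arms receive the same starvation before treatment, and the readout is a fraction of intact single cells, with debris and sub-G1 events gated out. Cells lost beforehand reduce the yield in both arms without creating a difference. The rise from 10% to 50% with vehicle also shows that the remaining population responds well. For death to mimic the block, galangin would have to remove about three quarters of the S and G2/M cells selectively, which should leave conspicuous floaters and sub-G1 material. Nothing given suggests that.

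Could cells have divided and returned to G1, hiding their re-entry? Cells leaving quiescence usually need roughly 12 to 18 hours to reach S phase, then another 10 or more to divide, so few should have done so by 24 hours. The original 10% might drift somewhat, but even a true baseline of 5% or 15% would only move my estimate to 67% or 86%.

So I subtract the release value from both arms. Vehicle adds 40 points and galangin adds 10, giving 100 × (1 − 10/40) = 75%. Comparing 20% directly with 50% would give 60%, but that counts the pre-existing cells as having re-entered. I would report about 75% inhibition of serum-induced cell cycle re-entry at 24 hours, alongside the three raw percentages.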